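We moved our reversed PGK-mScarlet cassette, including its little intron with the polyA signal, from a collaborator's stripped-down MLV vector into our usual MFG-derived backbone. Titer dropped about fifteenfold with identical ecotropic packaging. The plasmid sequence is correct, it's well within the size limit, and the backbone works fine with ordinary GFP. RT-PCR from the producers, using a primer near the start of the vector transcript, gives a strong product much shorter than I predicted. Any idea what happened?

Most likely the vector RNA is being misspliced before it can be packaged. Your intron is presumably the kind that stops the PGK transcript early in producers, preventing double-stranded RNA, and is spliced out of the genome. MFG retains the viral splice donor upstream of the packaging signal, and joining it to that intron's acceptor, or a cryptic one, would remove the packaging signal. The stripped-down vector may lack that donor, so compare the maps.

The quickest test is to sequence the short product, running MFG-GFP producers and a no-RT control alongside. Beyond the intended loss of the little intron, there are three results to look for:

1. A junction from the viral donor into your cassette confirms missplicing. If it uses the intron's acceptor, keep that site and disable MFG's donor and acceptor, checking that this doesn't itself lower titer. If the acceptor is cryptic, mutate or delete it, using synonymous changes if it lies in mScarlet.

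2. A transcript ending in a polyA tail within the cassette means premature polyadenylation, which you'd only see if you amplified with an oligo-dT or anchor primer. Check whether your signal comes from SV40, which works in both directions unless trimmed, and if so trim it or swap it for a one-way signal such as bovine growth hormone polyA. This is less likely because the same cassette worked before.

3. A junction between MFG's own donor and acceptor is normal and should appear in the GFP control too. Short products dominate PCR, so that band alone wouldn't explain your loss. Compare unspliced RNA between the two vectors by RT-qPCR across the donor on DNase-treated samples.

If RNA processing looks normal, check the producers: almost no mScarlet means the polyA signal is working and double-stranded RNA is unlikely. Leave out Nodamura virus B2 by default, since it won't repair splicing and can lower titer when there is nothing to rescue. The reason is uncertain, so compare paired preps before including it.

After any edit, repeat the RT-PCR and titer beside the collaborator's original, because removing one splice site can uncover another. If you need virus soon, use their backbone. If the reverse orientation isn't essential, clone PGK-mScarlet forward without the intron and polyA signal.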